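To learn which sugars a cellulose powder contains, chemists swell it in strong acid and break it down. Some coarse, clumped grades remain partly undissolved after the customary hour, probably because acid seeps in slowly, and their glucose reads low. Milling and longer swelling recover more.

Clinical microbiologists crush kidney stones to culture the organisms inside. Brief hand grinding can make a sparsely colonised stone seem sterile, probably because cells stay locked in coarse fragments. Beating the stone to a slurry reveals some of these missed cases.

Both measurements depend on something crossing a barrier, inward or outward, and both report too little when it apparently fails to cross.

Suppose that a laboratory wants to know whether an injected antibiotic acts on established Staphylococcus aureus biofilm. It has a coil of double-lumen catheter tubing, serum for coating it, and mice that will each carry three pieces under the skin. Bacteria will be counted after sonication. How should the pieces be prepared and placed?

The obvious choice, short intact tubes, would create a barrier too. Like the acid, the antibiotic has to travel inward. Yet an implanted piece carries no blood, and its channels fill with host tissue and immune cells, which probably obstruct the drug. Bacteria spared inside would be counted at the end, making a useful antibiotic look ineffective.

Stones can be broken up in the dish, but harsher processing at harvest would come too late here. The tubing must be open throughout treatment. Cut it into 0.5 to 1 cm lengths and split each lengthwise before inoculation, checking that both channels are exposed. Implant every piece, controls included, with the opened side down against the underlying tissue. Before testing the candidate, run a small pilot with vehicle and a drug expected to work, such as vancomycin.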